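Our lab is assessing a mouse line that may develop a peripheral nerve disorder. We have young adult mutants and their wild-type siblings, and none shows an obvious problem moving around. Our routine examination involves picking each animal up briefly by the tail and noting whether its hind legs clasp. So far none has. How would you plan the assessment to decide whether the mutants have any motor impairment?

The most important change is to observe one continuous six-minute suspension. A quick lift reveals severe disease, but a mildly impaired mouse can maintain its spread for the opening minute or two and lose it little by little. Because wild types usually maintain theirs to the end, the useful difference may emerge minutes after your examination finishes.

Begin by obtaining ethical approval for that duration, since it is stressful. Secure each mouse by the tail to a stationary support, aim a camera at its abdomen, and end the recording early if it becomes distressed. Do not divide the time into short bouts. Fatigue is a possible, untested reason for the closure, so rests might conceal it.

Next, measure angles, because clasping categories can hide gradual change. Decide on landmarks and frames before viewing, and keep the assessor unaware of genotype. A sensible option, which has not been validated, is to pause every ten seconds and measure between lines joining the base of the tail to the two heels. Discard frames in which the mouse climbs or twists.

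Give each animal one mean for minutes 1–2 and another for minutes 4–5. Compare the genotypes within each period, using the second as your main endpoint. Subtract the first mean from the second, so that a negative value indicates closing.

Use the wild-type siblings for your normal range and for the variance in sample-size calculations. If they commonly close too, review your setup and strain background. Plot all six minutes as well, because the suggested timing derives from a single model and age, and no universal cutoff exists.

Finally, read immediate closure as suggesting severe impairment and delayed closure as suggesting mild impairment. Seek confirmation from rotarod and nerve conduction. If posture stays normal, state the duration, and remember that neuropathy could still be present or develop later.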